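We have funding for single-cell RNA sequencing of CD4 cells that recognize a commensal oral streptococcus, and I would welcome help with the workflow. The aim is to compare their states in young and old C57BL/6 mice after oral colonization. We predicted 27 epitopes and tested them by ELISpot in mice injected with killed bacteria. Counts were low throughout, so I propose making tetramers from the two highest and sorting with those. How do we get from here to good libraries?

Your libraries depend on sorting the right cells, and ranking counts near background may select noise. Whole bacteria probably prime many specificities thinly, leaving good epitopes undetected. Repeat the selection with peptides as the immunogen and bacteria as the recall antigen, so that you test processing on cells that are already plentiful.

1. Review all 27, favouring abundant surface or secreted proteins. Demote cleaved signal peptides and those with a strong alternative binding register.

2. Immunize three groups with nine peptides each. Give 100 µg of every peptide under the skin, with 25 µg LPS in incomplete Freund's adjuvant. Keep an adjuvant-only group.

3. At day 12, isolate CD4 cells from spleen and draining nodes. Each ELISpot well needs 500,000, plus 300,000 irradiated naive splenocytes.

4. Stimulate separately with three-peptide subpools (25 µg/mL per peptide), killed streptococci, no antigen, an irrelevant peptide and ConA. Try bacterial doses around 10⁸, choosing whichever best separates immunized from control mice. Read IFN-γ at about 46 hours, as IL-17A alone can miss epitopes.

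5. Immunize new mice with promising subpools, and then resolve individual peptides. Bacterial wells cannot tell you which pool member was presented.

6. Subtract no-antigen counts. Advance a candidate only when both its peptide and bacterial responses exceed those of the adjuvant controls. Do not rank by peptide response, since even a huge one may target something never presented from bacteria.

7. Make two tetramers, expecting that one or both could fail. Colonize mice orally and magnetically enrich binders from the draining nodes. Demand more CD44-high CD4 binders than after sham treatment, and minimal CD8 staining.

This approach rests on work with a single bacterial species, and only step 7 shows that colonization primes your cells. Do that check at both ages, and use the yields to decide how many mice each library needs.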